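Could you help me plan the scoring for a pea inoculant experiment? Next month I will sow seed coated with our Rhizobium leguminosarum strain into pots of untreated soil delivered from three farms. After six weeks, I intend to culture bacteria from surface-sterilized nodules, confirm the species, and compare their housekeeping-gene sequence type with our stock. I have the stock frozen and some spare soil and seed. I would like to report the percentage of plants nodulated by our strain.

Plan on finer identification, because native rhizobia can share your housekeeping alleles and occupy the nodules themselves. A failed inoculant could then score perfectly. Commercial mice pose a similar problem when they carry ST8 Staphylococcus aureus and yield only that resident after an ST8 inoculation. Those observations are limited to one facility, so test your own soils.

First, grow uncoated peas in every soil delivery and save their nodule isolates. Analyze soils with residents separately, and keep uninoculated control pots protected from splash.

Next, compare experimental isolates with your stock and those residents using whole genomes or a validated strain-specific PCR. The assay must distinguish them, and controls should lack your strain.

Type one isolate from each of 14 random nodules per plant. The chance of missing a strain occupying a fraction f is about (1 − f)^14, so you will detect 20% occupancy roughly 95% of the time.

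Report the percentage of plants with confirmed inoculant, and estimate its nodules as total nodules times the matching fraction. Failure among residents does not establish failure in soil without them.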